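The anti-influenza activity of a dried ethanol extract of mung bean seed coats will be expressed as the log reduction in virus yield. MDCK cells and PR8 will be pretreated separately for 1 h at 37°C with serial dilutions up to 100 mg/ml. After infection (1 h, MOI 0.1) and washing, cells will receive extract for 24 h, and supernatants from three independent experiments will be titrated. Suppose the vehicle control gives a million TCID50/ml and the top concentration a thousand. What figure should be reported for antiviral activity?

Going from a million to a thousand TCID50/ml gives me a 3-log reduction, but virus yield also depends on having healthy cells. The top dose, 100 mg/ml, is 10% extract by weight per volume, and the cells sit in it for 24 h. Seed coat extracts are rich in polyphenols, and crude extracts of this kind commonly harm cultured cells at roughly 0.1 to a few mg/ml. At this dose I would expect protein precipitation, membrane damage and possibly osmotic stress. A dying monolayer could easily account for the entire thousandfold drop, and the vehicle control would not reveal that. Direct inactivation of virus during pretreatment may also occur, but this design cannot separate the two.

I would therefore report no antiviral figure from the top concentration as it stands, only an observed 3-log fall in yield that probably reflects cytotoxicity. I would expose uninfected MDCK cells to the same dilutions and schedule, then assess viability by microscopy and a washed-cell ATP assay or cell counts, since polyphenols can reduce tetrazolium dyes directly. The reportable activity is the log reduction at the highest concentration retaining about 90% viability, alongside the CC50, EC50 and selectivity index.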